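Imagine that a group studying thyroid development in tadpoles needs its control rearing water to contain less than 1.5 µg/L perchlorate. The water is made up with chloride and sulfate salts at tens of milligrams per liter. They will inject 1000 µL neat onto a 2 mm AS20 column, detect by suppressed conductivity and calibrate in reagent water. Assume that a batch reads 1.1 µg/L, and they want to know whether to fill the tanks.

**What might a quick approval get wrong?** It could accept water above the limit. Under these conditions, drinking water can read 30–50% low near 1 µg/L, and rearing water might too.

**How can they tell?** Findings vary among labs, so they should run their own triplicates of unspiked water, water spiked with 1.5 µg/L, and a matching standard. Recovery (%) equals 100 × (spiked − unspiked response) / standard response.

**What follows?** At 85–115%, the method stands. Below 85%, they should try smaller injections or matrix anion removal, confirm recovery, and remeasure before filling the tanks.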